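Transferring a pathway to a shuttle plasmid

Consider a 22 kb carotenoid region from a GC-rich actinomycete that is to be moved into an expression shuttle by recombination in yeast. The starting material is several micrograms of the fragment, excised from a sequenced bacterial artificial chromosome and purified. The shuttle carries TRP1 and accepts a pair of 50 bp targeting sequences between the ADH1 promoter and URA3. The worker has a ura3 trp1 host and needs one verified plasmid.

The choice of vector depends on how difficult the target is to catch. In a digest of a whole genome, the desired fragment is rare, and 50 bp hooks sometimes yield no clones. They cannot simply be extended, because the space between promoter and URA3 tolerates only about 130 bp. The remedy in that setting is to put arms of about 1 kb on either side of the complete cassette and open the vector between promoter and gene.

In this example, the target has already been cloned and purified. Nearly every donor molecule is the right one, and yeast readily joins abundant fragments through 50 bp of homology. The ordinary design is therefore appropriate.

1. Confirm that the fragment includes the full upstream regions of its outermost genes, since a shortened promoter can silence the pathway.
2. Choose a unique 50 bp sequence at each end of the fragment.
3. Insert these hooks between promoter and URA3, separated by a unique restriction site and oriented so that the fragment will bridge the cut. Keep the whole insertion within the size limit.
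4. Verify that the uncut construct makes yeast sensitive to 5-fluoroorotic acid (5-FOA). This sensitivity is what eliminates cells in which the vector merely closes again.
5. Linearize to completion, and transform spheroplasts with 0.1–0.2 µg vector and a molar excess of fragment. Include a control without fragment.
6. Plate on medium lacking tryptophan and containing 1 mg/ml 5-FOA.
7. Test colonies by PCR at both junctions and at one central position. Recover positive plasmids and compare their restriction patterns with the predicted map.

If colonies are scarce, examine spheroplast competence and fragment integrity first. With a purified donor, these are more likely explanations than the length of the hooks.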